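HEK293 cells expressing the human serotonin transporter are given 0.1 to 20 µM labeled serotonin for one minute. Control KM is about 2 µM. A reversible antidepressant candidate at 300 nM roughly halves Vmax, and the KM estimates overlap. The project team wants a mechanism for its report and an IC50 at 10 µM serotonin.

The usual reading, noncompetitive with constant IC50, trusts KM estimates that can conceal a real decrease. Because the transporter's return step is slowest, serotonin accumulates it facing inward, strengthening inhibitors that prefer that state.

Weight the resting and saturated populations by θ = [S]/(KM + [S]). Adding their sensitivities gives 1/IC50 = (1 − θ)/Kic + θ/Kiu, with their respective apparent inhibition constants. If Kiu is fourfold smaller, IC50 falls threefold between 0.1 and 10 µM.

Therefore, measure parallel inhibition curves at 0.1, 2 and 10 µM serotonin. Until then, report "apparently noncompetitive."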